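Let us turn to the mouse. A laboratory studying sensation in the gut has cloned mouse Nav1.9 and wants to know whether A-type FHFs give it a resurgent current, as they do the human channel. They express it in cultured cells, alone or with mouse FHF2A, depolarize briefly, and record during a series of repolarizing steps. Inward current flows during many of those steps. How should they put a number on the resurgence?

They should sort the current by when it appears. In human Nav1.9, resurgence peaks around 2 ms, while a lasting current, probably window current, develops over tens of milliseconds even without FHF. Mouse timing may differ, so they must overlay normalized records and find the hump that appears only with FHF2A. They then read its height between the tail and the slow rise, as a fraction of peak transient current. Any late current is reported apart. Counting it can invent resurgence, and using it as the baseline can hide the real thing.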